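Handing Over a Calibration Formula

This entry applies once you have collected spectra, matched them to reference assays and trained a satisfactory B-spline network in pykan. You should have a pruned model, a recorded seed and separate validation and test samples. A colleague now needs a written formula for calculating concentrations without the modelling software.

1. Forward all calibration data before converting, because pykan uses cached activations. Afterwards, refit constants for about 200 steps without the sparsity penalty.
2. Run about ten seeds, repeating at least three (including worst and preferred) about six times. Reproducible networks can still convert unpredictably.
3. Save each formula, because rerunning may not recover it.
4. Calculate validation fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from formula (e) and network (n) predictions, to expose bad copies.
5. Reject and count values under roughly 0.5. Check accuracy too, because this provisional limit catches only disasters.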